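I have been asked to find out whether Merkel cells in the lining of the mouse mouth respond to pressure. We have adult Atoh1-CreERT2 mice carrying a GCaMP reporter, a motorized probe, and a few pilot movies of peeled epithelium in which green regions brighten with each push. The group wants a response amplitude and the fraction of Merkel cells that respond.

Before measuring anything, I need to know what is green. This driver has a good reputation in skin, but in adult oral epithelium it can label mostly non-Merkel cells. Those cells also respond to compression, so their calcium signals would pass my motion controls. More tamoxifen is unlikely to help, since the extra label may mark descendants of Atoh1-expressing progenitors.

I will stain whole mounts from each region for GFP and the Merkel marker keratin 8 (K8). Specificity is double-positive cells divided by all GFP-positive cells, using areas if borders are unclear. Evidence for the mislabeling is limited, so our cross stays if nearly all its label is K8-positive.

For new breeding I prefer VGLUT3-Cre with GCaMP6f, checked the same way. I will calculate (F − F0)/F0, with F0 as baseline, for individual cell bodies about 9–12 µm wide. In gingiva I will keep only clustered cells, because most scattered ones lack K8.

The pilot movies count as responses of labeled epithelial cells until I can show that the individual responders are K8-positive.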